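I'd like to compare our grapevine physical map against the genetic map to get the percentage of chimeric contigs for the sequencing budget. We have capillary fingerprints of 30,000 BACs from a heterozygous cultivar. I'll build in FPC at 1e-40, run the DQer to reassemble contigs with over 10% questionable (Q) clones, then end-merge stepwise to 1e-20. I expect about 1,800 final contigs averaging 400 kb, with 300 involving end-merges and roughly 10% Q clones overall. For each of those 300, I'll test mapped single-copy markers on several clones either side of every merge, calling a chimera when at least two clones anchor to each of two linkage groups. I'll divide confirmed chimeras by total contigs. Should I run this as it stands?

Let's see what a low percentage would mean. If the map is good, you'll test the merges, find few that join different linkage groups, and get a small number. Could a badly chimeric map give you the same number?

The merges are sensible suspects, since they're accepted at the loosest cutoffs. Single-copy markers and two clones per linkage group protect against a stray positive, so I'd believe the chimeras you call. You'd miss false joins within a chromosome, but with 19 chromosomes that's only around 5% of random joins.

But you're testing 300 contigs and dividing by 1,800. That counts the other 1,500 as clean, along with the untested stretches of the merged ones. Does building at 1e-40 earn that? It makes coincidental band matches very unlikely, but a mixed well or chimeric BAC really does share bands with two regions, and repeats can also produce convincing overlaps.

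Would the DQer catch those? It would catch some, but it only revisits contigs above 10% Q clones, and a single bridge between two otherwise tidy groups may generate very few. Heterozygosity produces Q clones too, so your overall 10% can't tell us which contigs are wrong.

Suppose you confirm 30 chimeras and report 1.7%. If just 5% of the untested contigs were chimeric, that would add 75 and make it 5.8%. Your results would look identical either way, so as it stands you'd be budgeting from a lower bound.

I'd keep the assembly but change the sampling before running the markers. Draw random samples from both classes, say 100 merged and 200 unmerged contigs, and test markers near both ends and along each, keeping your two-clone rule. Calculate each class's rate among contigs with enough markers to make a call, then weight those rates by the actual class sizes for your budget.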